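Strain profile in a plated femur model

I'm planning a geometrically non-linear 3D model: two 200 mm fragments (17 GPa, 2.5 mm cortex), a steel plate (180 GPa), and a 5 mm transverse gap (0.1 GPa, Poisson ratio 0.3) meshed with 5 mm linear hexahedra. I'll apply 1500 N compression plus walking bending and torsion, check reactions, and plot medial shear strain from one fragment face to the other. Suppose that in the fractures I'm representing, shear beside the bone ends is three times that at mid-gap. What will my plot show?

The obvious expectation is a U-shaped profile, with shear high beside each fragment face and falling to a third of that at mid-gap. The loads are plausible, and the gap tissue is so much softer than bone or steel that it will take up large strains.

What could undo this is the mesh. A 5 mm gap meshed with 5 mm elements has just one element between the faces, with no nodes at mid-gap. In a regular linear hexahedron, displacement varies linearly along that direction, so shear strain along your plotting line can be only constant or essentially linear. Its mid-gap value is then the average of the two end values, and it cannot be a third of both. With reduced integration, there is just one strain value per element. Geometric non-linearity adds no spatial resolution, and the reactions can balance perfectly while the local strains are wrong. Averaging nodal strains with the neighbouring stiff bone could even pull the plotted values down at the faces.

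To resolve the profile, start with roughly eight to ten elements across the gap, refine the adjoining region to match, and extract strains from the gap tissue alone. Check convergence at fixed distances from the faces, since sharp bone corners can give singular peaks.

As planned, your plot will show a flat or sloping line that misses the threefold concentration beside the bone ends, and that shape will be a product of the mesh.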